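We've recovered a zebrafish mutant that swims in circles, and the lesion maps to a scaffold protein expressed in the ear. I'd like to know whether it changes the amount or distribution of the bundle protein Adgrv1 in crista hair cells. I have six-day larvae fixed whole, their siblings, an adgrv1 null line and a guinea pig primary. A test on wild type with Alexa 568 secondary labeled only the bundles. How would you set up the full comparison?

The usual plan would be to repeat your Alexa stain on both genotypes, but that could hide the phenotype. It shows nothing in wild-type cell bodies, so it cannot show depletion there, and a partly working delivery route may still label mutant bundles. I would use it for scoring bundles and amplify a second set for the cell bodies.

After the primary incubation, proceed as follows:

1. Wash the larvae in PBS with 0.01% Tween-20, five times for 30 minutes each.
2. Refix in 4% paraformaldehyde for 20 minutes, rinse and block again.
3. Leave them in 1:250 biotinylated anti-guinea pig overnight at 4°C, then repeat step 1.
4. Dilute the Vectastain Elite ABC avidin and biotinylated peroxidase together, 1:100 each, in azide-free block. Let this stand for 20 minutes before giving the larvae 25 minutes in it.
5. Do four or more washes of 5 minutes.
6. React for 20 minutes with 1:50 fluorescent tyramide in prewarmed amplification buffer.
7. End the reaction with cold 0.1 M Tris (pH 7.5), 0.15 M NaCl and 0.1% Tween-20, changing it several times.
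8. Mount in antifade and image through whole hair cells in confocal sections of about 0.8 µm.

Spend your first round on wild type. Vary antibody dilution and reaction time until cell bodies stand clear of background while signal is still climbing. You may need less primary than before. Afterward, develop every genotype exactly alike.

Your null line should lose the cytoplasmic signal. Also leave out the primary to detect stray secondary binding and endogenous biotin or peroxidase. If you later amplify a second protein, first inactivate the peroxidase and block avidin and biotin.

Describe differences in relative terms, since tyramide gives neither linear intensities nor sharp puncta. The approach rests on narrow, qualitative evidence, so let your paired stains show whether it helps for Adgrv1.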